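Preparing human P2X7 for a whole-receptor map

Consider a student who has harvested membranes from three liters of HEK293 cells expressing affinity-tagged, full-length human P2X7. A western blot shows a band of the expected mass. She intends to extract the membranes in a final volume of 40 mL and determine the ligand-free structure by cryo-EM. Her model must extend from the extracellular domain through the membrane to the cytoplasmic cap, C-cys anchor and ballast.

Her most consequential choice is how much cholesteryl hemisuccinate (CHS) to include during solubilization. Rodent recipes pair 40 mM dodecyl maltoside (DDM) with 8 mM CHS, but the human receptor calls for about 17 mM. A shortage is easy to overlook because most of the molecule still reconstructs. What fades is the density before the first transmembrane helix and after the second.

Begin by making a stock from 817 mg DDM and 413 mg CHS Tris salt, allowing time to sonicate it into solution. This is about two parts detergent to one part sterol by weight, much richer in CHS than the usual 5:1 or 10:1 blends.

Homogenize the membranes in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol. Add all the stock and bring the volume to 40 mL, giving 40 mM DDM and 17 mM CHS. Ordinary settings serve for the extraction: stir for 90 minutes at 4 °C, then spin for an hour at 186,000 × g at the same temperature.

No further enrichment is needed. Purify the supernatant on affinity resin in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish with gel filtration in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM.

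Assess the first images by 3D classification, looking for otherwise matching classes with and without cytoplasmic density. The proportion of particles in the complete class is the measure by which to compare batches. When it is low and a gel excludes proteolysis, reexamine the CHS before assuming that the domains are naturally mobile. A closed-state map may also reveal two CHS molecules per subunit in the outer leaflet, although their absence alone does not signal failure.

The recommended concentration has only qualitative support, and the lowest effective and best amounts are unknown. The idea that CHS stiffens the micelle around the palmitoylated anchor remains speculation, and any benefit for nanodiscs or other proteins is untested.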